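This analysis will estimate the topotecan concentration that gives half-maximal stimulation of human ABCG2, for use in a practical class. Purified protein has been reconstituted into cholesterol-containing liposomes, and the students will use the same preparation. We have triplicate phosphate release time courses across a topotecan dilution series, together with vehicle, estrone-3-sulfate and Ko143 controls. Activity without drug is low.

The usual first choice is to fit a rising saturation curve, and that is appropriate here. Topotecan can depress hydrolysis when empty ABCG2 already cycles faster than the loaded form, as happens in nanodiscs. This protein is in liposomes with low basal activity, where topotecan stimulates, and the estimate will be used in that same material.

We will take initial slopes, subtract background and fit v = v_basal + Δv × [S]/(EC50 + [S]), where [S] is topotecan concentration and Δv is the maximal increase. After checking residuals, we will report EC50 with its confidence interval.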